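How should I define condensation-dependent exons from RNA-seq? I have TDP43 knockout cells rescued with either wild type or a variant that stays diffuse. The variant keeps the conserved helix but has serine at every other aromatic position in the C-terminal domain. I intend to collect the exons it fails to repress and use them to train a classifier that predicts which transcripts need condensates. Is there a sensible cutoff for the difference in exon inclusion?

No cutoff will give you those labels from this comparison. Your variant also lacks the two tryptophans flanking the helix. They support exon skipping even though TDP43 can condense without them, so your classifier could end up learning tryptophan dependence.

Add a line with only the C-terminal phenylalanines changed to serine, retaining the tryptophans, tyrosine and helix. This smaller change prevents condensation while leaving most splicing activity. Add a tryptophan-only mutant too, plus disordered-domain and RNA-binding deletions for calibration. Verify condensation at equal nuclear concentrations and with purified protein, with and without RNA. Then sequence stable lines with matched, near-physiological expression.

Remove from your positive set every exon that the phenylalanine mutant rescues, whatever your original variant does. Exons disrupted in the tryptophan mutant suggest a role for those residues apart from condensation. Exons disrupted in the phenylalanine mutant are only candidates, because phenylalanines could have other jobs too.

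The evidence covers few targets in one cell line, so check how many candidates remain before training anything.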